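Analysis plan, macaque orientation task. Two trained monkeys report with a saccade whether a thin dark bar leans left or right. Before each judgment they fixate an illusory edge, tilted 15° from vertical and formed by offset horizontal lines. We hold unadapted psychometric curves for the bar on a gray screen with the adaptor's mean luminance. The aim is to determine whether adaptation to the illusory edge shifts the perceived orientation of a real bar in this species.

The primary test will show the bar over continuous horizontal lines copying the inducers' width, spacing and luminance, without offsets. Tilt aftereffects weaken when adaptor and test backgrounds differ, so gray could conceal transfer despite equal mean luminance. Gray and short vertical lines will serve as luminance-matched comparisons. For each background, we will subtract its own unadapted point of subjective vertical from the adapted one, then compare these shifts within each animal. A null on gray will not establish separate mechanisms. The supporting evidence is limited, so this comparison will also check whether macaques show the dependence.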